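Yeast display is used to present a receptor's outer portion, properly folded, on a cell surface. Keeping a short hydrophobic segment from beside the membrane can sharply reduce display, probably because the fusion aggregates inside the cell. Trimming the segment helps. A retained scrap can therefore make a capable protein look incapable.

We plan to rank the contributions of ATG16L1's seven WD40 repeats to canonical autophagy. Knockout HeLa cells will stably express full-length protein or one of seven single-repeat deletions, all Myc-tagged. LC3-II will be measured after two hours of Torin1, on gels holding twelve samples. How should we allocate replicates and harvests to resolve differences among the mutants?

Every mutant retains an incomplete version of the same structure. When such debris disables the rest of a molecule, all the constructs fail for a shared reason, and replication only measures that failure more precisely. The opened propeller corresponds to the hydrophobic scrap, although its mechanism is unproven. Expect seven results near knockout levels, falsely suggesting seven specific requirements.

Deleting one ATG16L1 repeat can be worse than deleting the domain, abolishing lipidation and even preventing FIP200 from binding its surviving site. Because results vary between laboratories, check this before scheduling the full panel. Use four lines: knockout, full-length, one repeat deletion and whole-domain deletion, with the constructs matched for expression.

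Harvest at 0, 1, 3, 6, 12 and 24 hours, with and without bafilomycin. That makes 48 samples per replicate and can expose a delay of hours in the whole-domain mutant. Reserve untreated wells for a long-lived protein degradation assay, since basal turnover can be suppressed even when Torin1 eventually works.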